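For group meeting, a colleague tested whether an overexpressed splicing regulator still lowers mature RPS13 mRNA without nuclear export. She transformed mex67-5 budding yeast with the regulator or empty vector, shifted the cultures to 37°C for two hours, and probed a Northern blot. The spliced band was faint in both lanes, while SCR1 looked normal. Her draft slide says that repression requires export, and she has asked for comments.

That slide could declare a working regulator inactive. Export arrest alone can let the nuclear exosome consume mature mRNA, and her faint control leaves no room to see further loss. She should repeat in mex67-5 rrp6Δ, using an empty-vector pilot to find the earliest harvest with old cytoplasmic RNA largely gone and spliced RNA still plentiful. She can then compute 1 − S(regulator)/S(empty vector) from matched, SCR1-normalised spliced signals. Evidence is limited and varies across labs, so she must verify that the deletion restores the control band. If it stays faint, the question remains open.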